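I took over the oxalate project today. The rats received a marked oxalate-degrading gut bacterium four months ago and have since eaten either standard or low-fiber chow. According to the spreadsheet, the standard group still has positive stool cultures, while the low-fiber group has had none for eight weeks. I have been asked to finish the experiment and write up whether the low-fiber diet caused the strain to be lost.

Those blanks only tell me that shedding became undetectable. The strain could still occupy part of the gut. Evidence for that comes from limited mouse work, so I need to look for myself.

I will keep both groups to the same endpoint, take final stools, and collect proximal small intestinal, ileal, cecal and colonic contents separately from every rat. I will plate weighed, homogenized samples selectively, compare CFU/g by segment, and verify colonies from stool-negative animals. Even if nothing grows, I can only write "undetected at these sites and limits."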